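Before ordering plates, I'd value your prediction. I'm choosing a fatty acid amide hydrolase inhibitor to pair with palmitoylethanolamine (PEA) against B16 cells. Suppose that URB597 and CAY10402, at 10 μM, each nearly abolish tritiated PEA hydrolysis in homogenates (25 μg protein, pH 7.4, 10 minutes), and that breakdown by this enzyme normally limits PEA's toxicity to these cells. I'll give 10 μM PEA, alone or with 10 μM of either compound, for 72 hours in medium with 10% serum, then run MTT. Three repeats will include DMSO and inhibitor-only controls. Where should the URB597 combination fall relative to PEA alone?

The main difference between your two assays is that the homogenate exposes the enzyme directly for ten minutes, whereas the plate adds membranes, serum and three days. Albumin will bind some URB597, and the carbamate will gradually hydrolyse while cells make new enzyme. To erase the effect, though, those losses would have to leave the enzyme active for most of the incubation. URB597 enters cells readily, inhibits covalently and works at nanomolar concentrations, so 10 μM gives you a margin of roughly a hundredfold or more. Some late recovery is possible, but complete failure is unlikely. Serum also binds PEA, but it does so in both arms, and should mostly affect the size of the gap.

What doesn't cancel against PEA alone is URB597's own action. At 10 μM it can inhibit other serine hydrolases and raise endogenous acylethanolamides, so it may lower the MTT signal by itself. Your inhibitor-only wells cover this, provided final DMSO is matched throughout. Compare the combination with the product of the two single-agent fractions: if each alone left, for illustration, 80% of the control signal, independent action would give 64%, and potentiation would fall below that.

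I would expect the URB597 combination to give a lower MTT signal than PEA alone, and probably lower than that product, because you are blocking the breakdown that limits PEA's toxicity. The homogenate data can't tell you how much lower, or whether CAY10402 will match it, since near-complete inhibition at one concentration doesn't rank their staying power in culture. I'd order the plates and run it as planned.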